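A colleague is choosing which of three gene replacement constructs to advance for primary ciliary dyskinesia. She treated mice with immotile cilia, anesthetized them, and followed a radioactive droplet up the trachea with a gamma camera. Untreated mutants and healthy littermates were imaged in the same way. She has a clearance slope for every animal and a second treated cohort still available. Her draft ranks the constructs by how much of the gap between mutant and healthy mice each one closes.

The ranking should wait until the second cohort has been measured immediately after euthanasia. Even quiet, anesthetized breathing blows mucus toward the mouth, so expect a useless construct to leave mice clearing at about four fifths of the healthy rate. Subtracting the untreated slope cannot isolate rescue, because airflow dominates when cilia fail and adds little when they work. Without breathing, healthy clearance largely persists and immotile airways clear almost nothing.

She should give a ketamine/xylazine overdose, confirm death, and keep each intact body horizontal at 37°C. She should then promptly deposit about 150 nL of technetium-99m sulfur colloid near the bifurcation, begin imaging within about 30 seconds, and record for 15 minutes. After fitting percent cleared over roughly the first five minutes, she can score each construct as 100 × treated slope/healthy slope, using only euthanized animals.

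Laboratories have had mixed results, so she must verify that healthy mice stay near their live rate and untreated mutants fall near zero. Close rankings deserve caution, since clearance may not be proportional to partial rescue.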